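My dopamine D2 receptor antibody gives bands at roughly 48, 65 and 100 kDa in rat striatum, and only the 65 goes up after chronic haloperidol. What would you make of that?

I wouldn't call the 65 kDa band D2 yet, although it could be. The unmodified receptor is about 47 to 51 kDa, so your bands could represent immature receptor, glycosylated receptor and a dimer or aggregate. Chronic haloperidol typically raises striatal D2 binding by a few tens of percent, which would fit an increase in the mature form. However, many D2 antibodies give convincing bands in knockout tissue, and glycosylated receptor usually looks diffuse, so a sharp band would make me suspicious.

Multipass proteins can also run below their predicted mass and form discrete aggregates in SDS, even at 65 °C, so 48 might be glycosylated monomer and 65 an aggregate. To check, run your usual preparation beside membranes extracted cold in 1% dodecyl maltoside and denatured at room temperature. Upper bands that fade as 48 strengthens are probably aggregates.

Then try PNGase F on the gentle extract at 37 °C, with cerebellum run alongside as a tissue with very little D2. Include a mock digest and a secondary-only strip. Glycosylated D2 should be strongly enriched in striatum and drop to 50 kDa or below, though aggregates can shift too.

The decisive specificity control is knockout striatum, and mouse will do if the antibody recognizes both species. Peptide blocking won't settle it, because it also removes cross-reacting bands.

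If the band passes, quantify it against total protein and report it as increased glycosylated D2, showing all three bands. Otherwise, use saturation binding with tritiated raclopride or spiperone, allowing several days of drug washout because residual haloperidol competes.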